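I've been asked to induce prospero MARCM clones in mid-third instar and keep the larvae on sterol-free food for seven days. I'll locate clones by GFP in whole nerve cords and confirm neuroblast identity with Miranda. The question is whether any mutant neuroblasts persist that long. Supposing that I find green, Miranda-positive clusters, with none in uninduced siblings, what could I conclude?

I'd be searching with an expressed label after a long chase, and cells that become inactive can stop showing such labels. Indeed, many late-induced prospero neuroblasts turn quiescent-like by then and lose GFP while keeping Miranda. That lowers counts and can imitate regression.

To mislead me, though, it needs a conclusion that rests on numbers or on absence. Mine is only about whether any cells remain. Fading could hide additional neuroblasts, but it couldn't create the labelled clusters in front of me.

I could conclude that some mutant neuroblasts persist for seven days. I'll search by GFP as planned and report exactly that.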